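Switching something off often only turns it down, and the remainder counts when there is plenty behind it. Two things I've been reading suggest this.

People reaching with a rotated cursor are sometimes told to stop compensating deliberately, so that unconscious learning can be measured. Some aiming probably persists. Because they aim more early in relearning, their unconscious learning seems to improve when it hasn't.

In yeast, a potent enzyme can hinder growth with its gene repressed, and its disabled mutant can do so when strongly expressed. The switch probably leaks and the mutant probably works slightly, so catalysis can look irrelevant.

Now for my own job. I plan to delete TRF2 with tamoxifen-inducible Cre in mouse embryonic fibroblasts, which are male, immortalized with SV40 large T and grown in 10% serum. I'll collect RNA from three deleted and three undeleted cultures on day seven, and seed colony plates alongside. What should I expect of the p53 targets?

Here too I'd be counting on a restraint to hold under heavy load, where even a small escaping fraction can give a large response. Large T corresponds to the instruction or the repressed switch, and a week of signalling from uncapped telomeres supplies the load. The p53 gene is still there, and enough protein probably gets activated to drive transcription. Predicting flat targets would underestimate the response.

So I won't treat these cells as p53-null. I expect Cdkn1a and the p53 target set to rise clearly, Mdm2 to rise by a less certain amount, and colony growth to stop. Evidence on magnitude is thin, so I'll measure it by qPCR against undeleted cultures. Since Cdkn1a can rise without p53, I'll also check Gdf15 and Hallmark p53 enrichment before attributing anything to p53 inactivation.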